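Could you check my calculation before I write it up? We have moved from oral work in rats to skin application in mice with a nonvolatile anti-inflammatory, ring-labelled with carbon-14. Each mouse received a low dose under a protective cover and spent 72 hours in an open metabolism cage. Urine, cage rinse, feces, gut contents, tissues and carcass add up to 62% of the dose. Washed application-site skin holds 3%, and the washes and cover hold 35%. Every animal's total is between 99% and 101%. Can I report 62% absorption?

Yes. Such a sum runs low when absorbed label leaves as uncollected CO₂. That can happen in dermally dosed mice even with a nonvolatile, ring-labelled compound that rats barely exhale, so a new species or route normally calls for expired-air traps.

Your fractions, however, total 100%, and no animal is missing more than 1% against 62% absorbed. There is no room for meaningful exhalation, so you need no repeat. Report 62% with its variation between animals, and list the 3% in washed skin separately as potentially absorbable.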